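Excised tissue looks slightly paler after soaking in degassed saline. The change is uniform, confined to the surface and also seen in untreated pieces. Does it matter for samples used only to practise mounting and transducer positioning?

No, it doesn't matter for practising mounting and positioning, so carry on using them. Slight, even surface pallor is expected as residual blood washes out into the saline, and seeing it in untreated pieces fits that.

Keep the pieces cold between sessions and replace them once they are too soft to hold their shape. If you later use tissue for photoacoustic measurements or lesion scoring, keep the soak short and consistent, since losing haemoglobin weakens the surface signal and makes pale lesions harder to see.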